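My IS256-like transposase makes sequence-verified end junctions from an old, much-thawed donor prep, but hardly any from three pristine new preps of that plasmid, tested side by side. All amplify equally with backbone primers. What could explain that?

My best bet is that freeze-thawing nicked or broke the old prep, while the new ones are mostly supercoiled. An IS256-family transposase can join ends on linear donor yet look dead on supercoiled, though nicking alone may not be enough. Backbone PCR wouldn't reveal that difference.

- Run all four preps uncut on a gel, looking for open circles or linear DNA. Then test fresh donor untreated, nicked, topoisomerase I relaxed and linearised in the backbone, all prepared before adding transposase. Rescue only by nicking or cutting suggests a break is needed, while topoisomerase rescue implicates supercoiling. Use the best form routinely, most likely the linear one.
- The old prep may already contain junctions, from E. coli or contamination. If it is positive without enzyme, trust only enzyme-dependent signal.
- The new preps may carry a transposase inhibitor. If mixing them with the old one suppresses its signal, repurify them.

Aliquot the remaining old prep as your reference.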